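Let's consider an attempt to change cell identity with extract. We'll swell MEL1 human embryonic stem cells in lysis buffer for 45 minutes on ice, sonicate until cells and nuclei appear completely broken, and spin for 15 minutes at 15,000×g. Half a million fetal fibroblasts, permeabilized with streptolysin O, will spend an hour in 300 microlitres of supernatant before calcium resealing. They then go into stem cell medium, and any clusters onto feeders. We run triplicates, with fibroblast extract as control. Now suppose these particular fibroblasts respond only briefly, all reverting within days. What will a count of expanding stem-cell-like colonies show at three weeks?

We should count essentially no expanding stem-cell-like colonies at three weeks, in either the stem cell extract triplicates or the fibroblast extract controls.

The extract supplies a single dose of proteins and RNA, which decay and are diluted as the cells divide. For a colony to keep expanding, its founder must switch on its own pluripotency network and hold it on. Our fibroblasts all revert within days, so none does. We may see early clusters and move them onto feeders, but they will flatten into ordinary fibroblast growth, stall or die.

We might wonder whether a few MEL1 cells could survive in the extract and found colonies themselves, since the fibroblast extract control would not reveal that. To do so, a cell would have to withstand 45 minutes of swelling, escape sonication continued until even the nuclei appear broken, and then stay suspended for 15 minutes at 15,000×g, when a few hundred g pellets intact cells in about five minutes. It would then have to grow from a lone, damaged cell, and even healthy human embryonic stem cells survive poorly when isolated. With these steps in series, carryover in the cleared supernatant is too unlikely to alter our expectation.

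The three-week count will therefore look the same in both groups. It scores lasting conversion, and the brief response to the extract will have come and gone well before we take it.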